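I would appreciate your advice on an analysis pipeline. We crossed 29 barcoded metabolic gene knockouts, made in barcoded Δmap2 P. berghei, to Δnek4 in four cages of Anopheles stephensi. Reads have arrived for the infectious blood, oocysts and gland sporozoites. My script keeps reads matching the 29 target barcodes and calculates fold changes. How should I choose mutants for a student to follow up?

Add the Δmap2 barcode to your script first, because the reads you are discarding tell you whether the female line is trustworthy.

1. Express Δmap2 reads as a percentage of Δmap2 and target reads combined, for each cage and tissue. Two barcodes per mutant should give 50% throughout.
2. Judge both mosquito stages against the consistency of the blood values. Expect blood to be on target and the later samples to be lower and much noisier, because this deletion appears to matter beyond male fertility. The evidence is narrow and may not carry over exactly to your mosquito species, so let your percentages decide.
3. Keep your target-only fold changes, pairing each cage with its own input. They avoid false enrichment from a shrinking background, although they cannot separate a gene's own effect from an interaction with Δmap2.
4. If the percentages decline or diverge, regard the shortlist as unconfirmed and repeat in Δhap2, applying this check again.
5. Give the student reproducibly depleted mutants that started above roughly 1%, to be verified as clonal knockouts.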